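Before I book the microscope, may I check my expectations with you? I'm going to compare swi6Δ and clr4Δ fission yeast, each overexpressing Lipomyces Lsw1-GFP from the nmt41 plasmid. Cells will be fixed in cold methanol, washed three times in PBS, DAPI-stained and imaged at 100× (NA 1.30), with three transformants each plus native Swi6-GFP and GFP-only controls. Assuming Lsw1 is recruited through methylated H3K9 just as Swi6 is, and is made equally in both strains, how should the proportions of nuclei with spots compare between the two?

I'd start with what each strain offers Lsw1 to bind. Clr4 is the only H3K9 methyltransferase in fission yeast, so clr4Δ cells lack the mark altogether. In swi6Δ cells Clr4 remains active, and there is no endogenous Swi6 competing for the sites.

I do wonder whether swi6Δ is a fair positive background, since Swi6 helps methylation spread and persist, especially at the mating-type region and subtelomeres. To erase the contrast, though, nearly all the methylation would have to go. RNAi-directed methylation persists at the centromeric repeats, and these cluster by the spindle pole body, so I'd still expect a visible focus, even if there are fewer spots than in wild type.

Could diffuse, overexpressed GFP hide protein that is still bound in clr4Δ? That would need a binding site independent of methylation, which your assumption excludes. Expression is also equal, so the extra haze in clr4Δ comes only from protein released from chromatin. Plasmid copy number varies, and very bright cells may conceal real spots in swi6Δ, but that should only trim the positive fraction. I'd compare cells over the same brightness range and take z-stacks.

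I therefore expect a much higher proportion of spotted nuclei in swi6Δ, probably most moderately expressing cells, with one to a few foci each. In clr4Δ I expect diffuse nuclear fluorescence and a proportion near zero, comparable to the GFP-only background. I'd go ahead and book the microscope.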